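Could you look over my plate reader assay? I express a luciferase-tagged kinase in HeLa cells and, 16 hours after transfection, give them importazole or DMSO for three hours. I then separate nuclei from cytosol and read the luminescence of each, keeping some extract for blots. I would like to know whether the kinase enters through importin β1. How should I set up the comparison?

Add wells expressing a non-nuclear protein with the same luciferase and promoter, and give them both treatments. Importazole can reduce the total amount of a transiently expressed protein in three hours. Counts lost from nuclei therefore need not reappear in the cytosol, which may itself read lower during a real import block.

Blot your spare extract for lamin and GAPDH to confirm clean separation. Normalise blank-subtracted nuclear counts to lamin (N) and cytosolic counts to GAPDH (C), then calculate R = (N_drug / N_DMSO) / (C_drug / C_DMSO). A uniform loss of protein cancels in this ratio.

The control's cytosolic counts estimate the general decline, and its nuclear counts show the background. Conclude that import is impaired if the kinase reads well above that background, R stays below one in at least three independent transfections, and the control has no similar nuclear loss.

Finally, assay unfractionated lysate from every condition. Labs differ on whether totals fall, and the drug could affect your kinase's turnover differently from the control's. If totals plunge, check viability and shorten the exposure.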